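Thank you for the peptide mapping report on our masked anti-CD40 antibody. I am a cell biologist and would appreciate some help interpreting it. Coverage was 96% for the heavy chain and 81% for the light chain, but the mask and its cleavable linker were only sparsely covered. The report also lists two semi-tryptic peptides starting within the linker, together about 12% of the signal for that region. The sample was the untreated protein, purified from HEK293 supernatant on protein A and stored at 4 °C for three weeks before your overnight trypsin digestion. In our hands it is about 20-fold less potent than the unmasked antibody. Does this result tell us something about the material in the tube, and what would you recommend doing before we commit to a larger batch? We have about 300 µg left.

Possibly: some of your antibody may already be clipped in the linker. A semi-tryptic peptide has one end that trypsin would not normally make, so the cut could have arisen in culture, in storage, or during our overnight digestion. The 12% is not the fraction of clipped molecules, because peptides give unequal signals. Sparse coverage is common for such linkers and does not mean the mask is missing.

Still, just 5% fully active material could explain your 20-fold window, so I would check before scaling up:

1. Freeze aliquots at −80 °C now.
2. Run 2 µg per lane on a reducing gel beside unmasked and deliberately cleaved antibody, looking for a shortened masked chain.
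3. Send us about 30 µg for reduced, deglycosylated intact mass analysis. This avoids trypsin, so fragments matching those cut sites would confirm clipping in the tube.
4. If it is clipped, test a small fresh preparation, harvested earlier and purified cold with protease inhibitors. If your linker is cut by matrix metalloproteinases (MMPs), the cells may be responsible: 293T cells make several, and inhibitors in culture may only partly block them. This may not apply to your line or antibody, so blot fresh supernatant to check. If clipping persists, change the linker at those sites or try CHO or MMP knockout cells.
5. If it is intact, our digestion is the likely source. Check for aggregates by size exclusion, since they can exaggerate CD40 agonism. A noncleavable control will show whether 20-fold is simply this mask's limit.

I would proceed once fresh material is intact and regains full potency after cleavage.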